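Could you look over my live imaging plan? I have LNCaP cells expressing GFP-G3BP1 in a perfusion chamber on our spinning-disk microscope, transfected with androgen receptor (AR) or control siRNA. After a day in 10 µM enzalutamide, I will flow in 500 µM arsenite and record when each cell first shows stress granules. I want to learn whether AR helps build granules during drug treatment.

The 500 µM in your reservoir would probably swamp AR's contribution, which disappears above roughly 100 µM however fast you image. Enzalutamide sensitizes AR-positive cells, so about 20 µM, inactive alone, should suffice.

That figure rests on one line, so check it in your chamber. Perfuse separate control-siRNA cultures with 0, 10, 20, 50 or 100 µM for an hour. Keep the lowest dose giving clear granules with enzalutamide while vehicle stays at background. Then film both enzalutamide-treated siRNA groups, expecting knockdown cells to trail at 30–60 minutes and draw level near 75.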